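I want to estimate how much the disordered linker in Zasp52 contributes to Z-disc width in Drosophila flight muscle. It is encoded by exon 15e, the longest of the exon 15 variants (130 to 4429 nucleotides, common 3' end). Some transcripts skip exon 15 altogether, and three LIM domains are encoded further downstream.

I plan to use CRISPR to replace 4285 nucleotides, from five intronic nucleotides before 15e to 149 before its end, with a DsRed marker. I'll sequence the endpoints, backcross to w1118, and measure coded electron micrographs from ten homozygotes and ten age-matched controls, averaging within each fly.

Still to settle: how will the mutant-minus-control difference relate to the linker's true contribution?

Let's imagine that the endpoints sequence correctly and the backcross is clean, yet our answer is wrong. The step those checks cannot see is RNA processing. If transcripts ended in the cassette or shifted frame, we would lose the downstream LIM domains and blame the linker for their effect on width.

For that to matter, a substantial share of transcripts would have to be diverted. But we remove the five intronic nucleotides before 15e, including its acceptor AG, so the cassette effectively sits in an intron. An ordinary DsRed marker has its own promoter and no splice acceptor to trap the transcript. Its polyadenylation signal could cause some premature termination, but such signals usually compete poorly with splicing inside introns. Skipping exon 15 is also something this gene already does, so we have a natural route to the LIM exons. Extensive truncation therefore seems unlikely.

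Next, what happens to the shorter variants? We keep the last 149 nucleotides, so the 130-nucleotide variant retains its acceptor and 19 upstream nucleotides, though perhaps not its branch point. Longer variants lose their acceptors. However, these are nested pieces of the same linker, so their loss largely belongs to the effect we want.

We should therefore expect mutant minus control to approximate the linker's net contribution with the sign reversed: narrower mutant discs would mean that the linker adds about that much width. That comparison is against muscle making shorter, LIM-containing isoforms. RT-PCR across the region and a flight muscle western blot would confirm those isoforms and their abundance, but the design can stand.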